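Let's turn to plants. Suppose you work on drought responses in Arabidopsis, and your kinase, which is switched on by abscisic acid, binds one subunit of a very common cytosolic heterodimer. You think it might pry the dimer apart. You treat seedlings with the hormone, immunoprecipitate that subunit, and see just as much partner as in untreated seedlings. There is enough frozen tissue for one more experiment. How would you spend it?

Put the kinase on your beads, and measure the ratio of the two subunits that come along. Why? Imagine a thousand dimers, ten of them attached to the kinase. Let five of those ten come apart. Your first experiment compared a thousand partners with nine hundred and ninety-five. By collecting the kinase, you compare ten with five, and a blot can show that.

You will need milligrams of protein, a buffer that keeps the interaction alive, and an antibody that catches active and inactive kinase equally. Include inputs and nonspecific IgG, because the bands will be weak. Now divide partner by substrate, and substrate by kinase. If hormone lowers only the first number, the composition has changed. If the two subunits fade together, the kinase has simply picked up fewer dimers.

Be a little cautious, since we are extrapolating from limited mammalian evidence. Check whether blocking kinase activity removes the effect, and remember that a kinase favoring already unpaired substrate could give the same pattern.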